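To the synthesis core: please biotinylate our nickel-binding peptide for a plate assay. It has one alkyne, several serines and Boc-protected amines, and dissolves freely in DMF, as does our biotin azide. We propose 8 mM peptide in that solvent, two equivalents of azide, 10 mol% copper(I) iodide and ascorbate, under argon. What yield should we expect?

Solubility is the usual concern with protected peptides, but both your partners dissolve well.

We can't promise a yield, because you are asking a little metal to work amid a large excess of metal binder. Sites that hold one transition metal often hold another, and a captured catalyst may stop working. Your hydroxyls and backbone amides remain uncovered, so we might return nothing but starting material.

The precedent is caspofungin, a metal-binding peptide that can fail in ligand-free click reactions even with Boc on its amines, probably because its other groups tie up copper. Labs' experiences are mixed, so for your peptide this is a suspicion to test.

We recommend including 2,2′-bipyridine from the start. Our opening guess is 0.2 equivalents, premixed with equimolar copper iodide, plus 0.4 equivalents of ascorbate. Please send enough for small pilots with and without ligand. We'll compare them by LC-MS after two hours, warm to 60°C if needed, and confirm the conjugate's mass before using the remainder.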